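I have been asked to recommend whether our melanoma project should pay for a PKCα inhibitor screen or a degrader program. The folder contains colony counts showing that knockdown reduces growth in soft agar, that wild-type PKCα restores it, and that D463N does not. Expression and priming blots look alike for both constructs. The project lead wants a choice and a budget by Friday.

Most people would budget for the inhibitor screen, reasoning that inactive protein cannot support growth. But that stakes the money on D463N having lost nothing except catalysis. Although primed, it holds ATP over a thousand times more weakly than wild type and shows abnormal turnover. D463H is just as inactive, loses only about a hundredfold, and can match or exceed wild-type behavior. If growth depends on a shape that D463N cannot hold, an inhibitor might leave the relevant function intact.

My first budget line is therefore another soft agar experiment, with empty vector and equal protein levels of wild type, D463N and D463H.

To interpret it, I need ATP and ADP affinities. I will request thermophoresis on 50–100 nM labeled full-length protein in 10 mM MgCl₂, halving the nucleotide stepwise from millimolar levels. Curves without a plateau give only a minimum Kd. Then [ATP]/([ATP] + Kd) estimates how much of each protein is loaded, leaving ADP aside, although occupancy remains an unproven explanation for the alleles' differences.

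Labs have had mixed results with this distinction, so I must check it in our melanoma cells. I will sample at 0, 4 and 24 hours in 500 nM PMA and blot for phosphate loss, protein loss and solubility in 1% Triton X-100. Whichever mutant stays closest to wild type counts most.

Should either mutant restore colonies, growth can proceed without catalysis and I lean toward the degrader. I would first look for excess growth with D463H at endogenous levels, since its gain of function could bypass the usual requirement. Should both fail despite near-normal regulation of one, I lean toward the screen, after trying acute inhibition and allowing for the conformational effects of ATP-competitive compounds.

Friday's memo will ask for these experiments before we commit to either program.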